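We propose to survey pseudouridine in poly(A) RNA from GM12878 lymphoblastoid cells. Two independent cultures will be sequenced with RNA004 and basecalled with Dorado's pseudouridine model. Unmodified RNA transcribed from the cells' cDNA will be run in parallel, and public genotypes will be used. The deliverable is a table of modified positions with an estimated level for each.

After variant removal, positions with at least 20 reference-matching reads will be scored by the proportion Dorado labels modified. The identically analysed unmodified RNA will supply a false-positive rate for each centred 9-mer, which will be subtracted. Positions at or above 20% will enter the table. Where C calls are frequent, levels will be given with and without them.

Low U-to-C mismatch will not be grounds for exclusion. Even complete modification gives only a few percent at some synthetic sites that Dorado readily detects. Most GM12878 calls should fall below 20% mismatch, and how many of those are real is unknown, so the high-confidence designation will require independent evidence from this line.

Reports from different labs conflict, so we will tabulate C fraction and Dorado occupancy against the control at several established, highly modified sites with at least 20 reads. Low values for both will trigger a synthetic standard run before negatives are reported. Elevated mismatch will be retained as supporting evidence. High occupancy with low mismatch will mean issuing the table on adjusted occupancy alone.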